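A few cells in the brain's choroid plexus light up when Ucp1-CreERT2, a mouse line for deleting genes in brown fat, is crossed to a fluorescent reporter. RNA tests on the obvious organs miss them, because such a small structure is rarely dissected.

Similarly, an antibody sold against doubly phosphorylated myosin light chain also detects, on blots, a mutant carrying one phosphate. It probably depends mainly on that phosphate, which seldom occurs alone in normal samples. The mechanisms differ, but both tools earn their reputations where the exception is out of view.

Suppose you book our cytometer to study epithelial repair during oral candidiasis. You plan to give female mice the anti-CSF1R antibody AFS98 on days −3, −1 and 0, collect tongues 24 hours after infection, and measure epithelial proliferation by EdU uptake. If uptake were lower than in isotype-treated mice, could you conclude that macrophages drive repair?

That conclusion identifies the missing cells from a reagent's record in other organs. A new tissue can hold susceptible populations that the record never covered, and their work gets credited to the intended target. Here the counterpart of the choroid plexus, or of the mutant protein, is the Langerin⁺ dendritic cell.

There is also a difference that neither example predicts: the intended target largely stays. In the acutely infected tongue, four days of blockade removes most Langerin⁺ dendritic cells, while Langerin⁻ macrophage-like cells remain near control numbers. The evidence is limited and the reason unknown. You could conclude only that blockade reduces proliferation, perhaps through dendritic cell loss or altered function in survivors.

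We recommend dividing live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, with Ly6C and CCR2 to distinguish recruited monocytes. Don't define macrophages by CD64, which is also high on these dendritic cells. Bring counting beads, and compare each subset with infected, isotype-treated controls before naming a responsible cell.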